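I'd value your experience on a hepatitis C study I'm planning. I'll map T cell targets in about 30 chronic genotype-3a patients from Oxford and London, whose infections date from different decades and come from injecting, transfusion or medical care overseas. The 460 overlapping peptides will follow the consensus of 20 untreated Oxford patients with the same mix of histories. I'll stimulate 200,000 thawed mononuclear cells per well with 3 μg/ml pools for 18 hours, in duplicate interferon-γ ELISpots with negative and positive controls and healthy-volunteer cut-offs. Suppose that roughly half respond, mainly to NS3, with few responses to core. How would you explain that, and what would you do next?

I start from what a peptide ELISpot needs: the synthetic sequences must resemble those that primed the T cells, and those cells must still make interferon-γ. That works best with a conserved virus and a resolved infection, whereas chronic hepatitis C brings both sequence variation and exhaustion.

Could a local consensus fit unusually well and inflate the response rate? That would require most patients to share a recent viral ancestor. Infections from different decades, routes and countries make that very unlikely, and a consensus of 20 such patients should lie near the centre of subtype 3a. Even a close match would only reveal real responses. I think some underdetection is likelier, since individual variants and exhausted cells will be missed. That makes half a conservative figure, but I see no reason for it to selectively hide core, which is especially well conserved.

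I also wonder about target size. NS3 has about 630 residues against about 190 for core, so it offers roughly three times as many potential epitopes. That could explain a good part of the difference, and I would compare responses per peptide before calling core poorly immunogenic.

I would take the result as real: about half of these patients have detectable circulating responses, with NS3 the main target. Its length and its supply of fairly conserved epitopes for common HLA types are the likeliest explanation, while exhaustion and escape plausibly account for many non-responders. Next I would resolve positive pools to single peptides, assign responses to CD4 or CD8 cells, and determine HLA restriction. I would then sequence each responder's virus and compare autologous with consensus peptides, to see whether the T cells still recognise the circulating virus. Testing people who cleared genotype 3a would show which targets are associated with control.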